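When you screen compounds by counting intracellular parasites in images, a dose that harms the host cells can make an active compound look weaker. This happens with mature Plasmodium vivax hypnozoites in primary human hepatocytes, treated from day 5 and counted at day 8. Counts fall as the dose rises, then often climb again at doses that reduce host nuclei, giving a bell-shaped inhibition curve. A screen at a single 10 µM dose could therefore discard a compound that works at lower concentrations.

One possible explanation is that poisoned hepatocytes cannot clear damaged parasites, which remain countable. Alternatively, the extra forms may be live parasites, with the compound working less well in damaged cells, or they may be stained debris. The advice is the same in each case.

Count host nuclei in every well, and treat wells with about 20% or greater nuclei loss as unresolved. Retest those compounds in a dilution series whatever their parasite counts. This is a precaution that may recover few hits, and single-well nuclei counts can miss many toxic compounds.

Use twelve doses in threefold steps down from 50 µM, in duplicate, and determine the concentration causing 20% nuclei loss. Exclude points showing both toxicity and rebound before fitting a sigmoid, but keep them visible on the plot. Look for reproducible inhibition, even if partial, at doses without nuclei loss, because toxic doses can also lower parasite counts and create false hits, even with only 15–20% nuclei loss.

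To check your own assay, titrate a known active, such as maduramicin, into its toxic range, and include uninfected wells at the top doses. A rebound that begins with nuclei loss means toxic wells cannot be read as negatives. Apparent parasites in uninfected wells point to an imaging artefact. A rebound without nuclei loss could reflect solubility, dispensing or undetected host damage. Finding no rebound clears only that compound.

The rebound occurs with unrelated compounds on one imaging platform. Check first before assuming that it carries over to other platforms, parasites, host cells, later endpoints or direct viability readouts.

For compounds that are nontoxic at 10 µM, a single-dose negative usually holds up in the day-8 dose response, although that assay itself can miss drugs such as primaquine and tafenoquine. A curve that plateaus without rebound or nuclei loss can be fitted as usual. So read the host nuclei before rejecting a compound. If they are intact, use the parasite count as usual and confirm any hits. If they are down by about 20% or more, test lower doses before deciding.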